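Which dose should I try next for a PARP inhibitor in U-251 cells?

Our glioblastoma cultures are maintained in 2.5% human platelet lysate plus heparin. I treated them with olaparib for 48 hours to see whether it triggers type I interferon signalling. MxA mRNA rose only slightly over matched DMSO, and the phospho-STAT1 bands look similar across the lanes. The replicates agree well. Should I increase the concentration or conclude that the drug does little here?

Best answer: Examine the medium before changing the dose. Platelet lysate can drive IRF3 and STAT phosphorylation in glioblastoma cells even at 2.5%, and at 5% it can also raise IFN-β and MxA transcripts. Your DMSO lane therefore may not represent resting cells. For illustration, adding 10 units to a baseline of 2 gives sixfold induction, while adding them to a baseline of 10 gives twofold.

Grow a branch of the culture in heparin-free 10% fetal bovine serum (FBS). Try two or three passages, although nobody knows how quickly the activation fades. Then compare drug-free cells in lysate, FBS and FBS with heparin, equally dense, at 48 hours. Use three independent cultures to measure phospho-STAT1 against total STAT1 and a loading control, along with IFN-β and MxA. Make the FBS vehicle the sole calibrator for 2^(−ΔΔCt).

Repeat the olaparib experiment in one FBS lot when that baseline stays low and the cells respond to interferon and transfected poly(I:C). The evidence covers only one line and one product with heparin, so let your own comparison decide.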